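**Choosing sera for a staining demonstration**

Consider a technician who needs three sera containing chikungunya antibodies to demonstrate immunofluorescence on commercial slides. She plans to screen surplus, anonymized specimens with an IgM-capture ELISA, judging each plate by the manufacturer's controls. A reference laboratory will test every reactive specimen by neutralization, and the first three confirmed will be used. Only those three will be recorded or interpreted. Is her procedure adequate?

The quality control an assay needs depends on the conclusions drawn from it. Capture ELISAs call for particular care when a nonreactive well is taken as evidence that a person lacks IgM. In one chikungunya design, the positive and cutoff controls need neither antigen nor detection antibody to generate signal, and they remain in range when weak detection antibody makes positive patients appear negative. Diagnostic services and surveys should therefore run an independent specific IgM serum each time and verify new lots against weak, moderate and strong positives.

The technician, however, uses only positive findings, and each is supported by a separate neutralization test. An insensitive plate could make her overlook suitable specimens and lengthen her search. It could not remove the antibodies from a specimen that she has selected and confirmed. She makes no claim about the specimens passed over or the proportion that react.

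Her procedure is adequate as it stands. She should apply the manufacturer's ordinary acceptance criteria and take the first three confirmed sera forward to the demonstration.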